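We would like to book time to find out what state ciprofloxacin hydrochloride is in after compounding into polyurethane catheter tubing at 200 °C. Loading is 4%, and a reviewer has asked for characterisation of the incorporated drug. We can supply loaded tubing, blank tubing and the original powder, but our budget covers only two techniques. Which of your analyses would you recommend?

We would recommend X-ray powder diffraction and HPLC, which together show whether the drug is crystalline and whether it survived compounding.

- Diffraction identifies the crystal form against the broad polyurethane background. Ciprofloxacin hydrochloride is usually supplied as the monohydrate, which can lose water during processing and regain it in storage, so the pattern may differ from your powder's.
- HPLC after extraction measures drug content and degradation products. We would spike blank tubing to check recovery, so that incomplete extraction is not mistaken for degradation.

At 4% loading, diffraction peaks will be weak. We would use a slow scan and compare against blank polymer mixed with 4% powder. If that control shows peaks and your tubing does not, you have reasonable evidence that the drug is largely amorphous or dissolved in the polymer.

If the reviewer is mainly asking about distribution, replace HPLC with Raman mapping of a cross-section, subject to a quick fluorescence check. We would skip DSC, because the drug melts with decomposition at temperatures where polyurethane also degrades.

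Please send roughly 20 cm of each tubing and 200 mg of powder in sealed containers, with the storage history and the reviewer's exact wording. Mention any radiopaque filler, since barium sulfate could mask the drug's diffraction peaks and make Raman the better choice for solid form.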